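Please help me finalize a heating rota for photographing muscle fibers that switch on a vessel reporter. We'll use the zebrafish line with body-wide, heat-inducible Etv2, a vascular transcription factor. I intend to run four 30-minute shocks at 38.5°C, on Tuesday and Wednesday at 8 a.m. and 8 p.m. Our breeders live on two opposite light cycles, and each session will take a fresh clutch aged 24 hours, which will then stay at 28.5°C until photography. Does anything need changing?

The number of inductions that each embryo receives is what counts. In this line, shocking the same embryos four times, 12 hours apart, wipes out the muscle-to-vessel response that a single shock gives. Your bath runs four times, but each run holds a fresh clutch, so every fish gets just one pulse of Etv2, at the right age.

Nothing needs changing. Give each clutch its half hour at 38.5°C, return it to 28.5°C, and photograph all the clutches at the same age. Keep all four sessions.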